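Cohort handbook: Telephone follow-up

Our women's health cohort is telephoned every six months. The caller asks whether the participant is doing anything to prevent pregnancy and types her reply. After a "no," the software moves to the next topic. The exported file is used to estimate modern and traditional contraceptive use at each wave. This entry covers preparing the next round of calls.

These records arise from whatever a woman thinks to mention, so even an implant can go unrecorded, just as in a doorstep interview.

1. Remove the skip, and describe and ask about every unmentioned method with every participant. This matters most, because naming methods reveals substantial modern use and sometimes doubles implant and injectable reports.
2. Specify the past month throughout and save volunteered answers separately. Otherwise, changed questioning could look like uptake between waves.
3. Classify methods beforehand, then compute weighted changes after prompting in modern-only (ΔM), traditional-only (ΔT) and concurrent use (ΔC). Their sum must equal the drop in nonuse, which checks your coding.
4. Report both counting rules, because conclusions can differ. The modern gain, ΔM + ΔC, usually exceeds the most-effective-method traditional gain, ΔT, and can rival the any-use gain, ΔT + ΔC.
5. Pilot the script, because evidence is mixed and gains may differ by telephone. Check large increases against caller identity and insertion or injection dates, since prompts may also invite overreporting.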